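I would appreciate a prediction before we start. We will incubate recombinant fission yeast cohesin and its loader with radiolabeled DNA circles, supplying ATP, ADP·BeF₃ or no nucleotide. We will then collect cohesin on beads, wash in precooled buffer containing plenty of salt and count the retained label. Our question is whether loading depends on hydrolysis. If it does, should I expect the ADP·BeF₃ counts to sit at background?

Counts that survive cold salt washes can come from two different complexes. One is stably loaded cohesin. The other is a gripping intermediate, formed with loader and ADP·BeF₃, which encircles DNA without having it inside the main SMC ring. Expect your blocked reaction to read well above background, even though it has not finished loading.

I would extend the experiment as follows.

1. Assemble and wash your three reactions as intended, then count a third of each.
2. Resuspend another third in high-salt buffer and hold it at 32°C for a full 60 minutes. A buffer with 500 mM NaCl is a reasonable place to begin.
3. Keep the last third in that buffer on ice for the same period.
4. Remove the supernatants and count the beads.

The warm incubation is where your expected difference will appear: ADP·BeF₃ counts fall and ATP counts hold. Should both fall, look for overly harsh conditions, protein leaving the beads or incomplete loading with ATP. Use retention after warming, relative to the ATP control, to answer your question.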